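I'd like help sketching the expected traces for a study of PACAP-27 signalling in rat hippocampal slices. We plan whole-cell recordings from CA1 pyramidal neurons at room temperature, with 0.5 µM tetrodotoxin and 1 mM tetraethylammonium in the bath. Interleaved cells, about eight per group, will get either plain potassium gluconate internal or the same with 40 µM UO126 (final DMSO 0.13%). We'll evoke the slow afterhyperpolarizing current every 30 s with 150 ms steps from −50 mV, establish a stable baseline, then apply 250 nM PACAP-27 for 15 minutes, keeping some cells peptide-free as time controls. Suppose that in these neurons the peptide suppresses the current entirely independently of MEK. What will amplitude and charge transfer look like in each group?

The two PACAP-treated groups should look essentially the same, with amplitude and charge transfer falling just as far and as fast with UO126 as without it. Peptide-free cells should stay near baseline.

For the baseline traces, draw an outward tail current of very roughly 30–100 pA that peaks several hundred milliseconds to a second after the step and decays over several seconds. Once PACAP-27 reaches the slice, let it shrink over a few minutes and approach a plateau within the 15-minute application. At 250 nM, strong suppression is reasonable, so as a rough guide draw both groups at 20–40% of baseline amplitude. Charge transfer, the area under the slow tail, should fall by a similar proportion, or slightly more if the remaining current decays faster. Any early, medium afterhyperpolarizing component should be comparatively spared, and recovery on washout will probably be slow and incomplete. Draw the time controls at around 90–100%, allowing for slight rundown.

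The curves overlap because UO126 inhibits MEK, which on your assumption plays no part in the suppression. PACAP receptors can still signal through cAMP and protein kinase A, a major route for inhibiting this current.

Could 40 µM UO126 or its solvent affect the current directly and separate the groups anyway? Both are present from break-in, so a modest effect on calcium entry or potassium channels would be absorbed into the stable baseline against which each cell is measured. It would have to remove most of the current or cause continuing drift to obscure such a large response, and such cells would not give you a usable baseline. DMSO at 0.13% is ordinarily well tolerated.

With about eight cells per group, your summary plot should show two similarly deep reductions with overlapping scatter, both clearly separated from the time controls.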